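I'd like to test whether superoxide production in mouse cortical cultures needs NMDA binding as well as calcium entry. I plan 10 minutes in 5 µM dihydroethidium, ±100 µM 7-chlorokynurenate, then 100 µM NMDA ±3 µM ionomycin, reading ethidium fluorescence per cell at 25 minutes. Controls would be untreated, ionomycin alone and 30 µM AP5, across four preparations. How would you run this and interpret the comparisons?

I start with 7-chlorokynurenate, which blocks the glycine site, preventing channel opening while NMDA still binds. Ionomycin then restores calcium independently. It also exchanges protons, releases stored calcium and stresses mitochondria, so could it create or suppress the signal itself? To fake a binding requirement, those effects would have to differ between arms receiving identical ionomycin. That seems unlikely, and ionomycin alone reveals its direct contribution. Strong suppression would mainly make a failed rescue ambiguous.

Ionomycin could also release glutamate, supplying ligand in my supposedly ligand-free control. That would shrink the contrast rather than invent one, and AP5 can expose it. Since AP5 competes with NMDA, I'd confirm that 30 µM blocks the calcium response.

Then there is dihydroethidium, which photo-oxidizes and yields fluorescent products besides the superoxide-specific one. Matched illumination and solvent should keep that background comparable, although I'd confirm the source with an NADPH oxidase inhibitor.

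I'd run it as planned in low-magnesium saline with fixed, modest glycine, applying AP5 to the NMDA, 7-chlorokynurenate and ionomycin combination and checking calcium in sister wells. NMDA should raise fluorescence, and 7-chlorokynurenate should prevent that. If ionomycin restores the signal with NMDA present, does little alone, and loses its rescue with AP5, I'd conclude that both binding and calcium are needed. If ionomycin gives the full signal even with AP5, calcium suffices under these conditions.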